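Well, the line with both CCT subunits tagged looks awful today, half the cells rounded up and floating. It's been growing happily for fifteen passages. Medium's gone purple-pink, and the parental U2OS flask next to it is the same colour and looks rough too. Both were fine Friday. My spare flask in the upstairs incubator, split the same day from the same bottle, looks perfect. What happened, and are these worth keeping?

That incubator has most likely lost its CO2. Purple-pink medium is alkaline, and sick parental cells plus a healthy spare from the same bottle clear both the tags and the medium. Suspect an empty cylinder first, then a door left ajar, a disconnected line or a faulty sensor.

1. Check the cylinder gauge, tubing, temperature and water pan, and warn the other users. Measure CO2 independently, because the display can be wrong. Without an analyser, leave a dish of medium in each incubator for a few hours and compare colours.
2. Give both flasks fresh, warm medium, discarding the floaters, and move them upstairs with vented or loosened caps. Don't split them today.
3. Look again in 24 to 48 hours. If the attached cells have flattened and are dividing, they are recovering. Otherwise, bin them.
4. Expand the upstairs spare as your working culture and freeze several vials at the next split.

I would keep the damaged tagged flask only as insurance until those vials are frozen, and thaw fresh parental cells if you have them. Avoid collecting data from either stressed flask, especially as stress could distort a chaperonin readout. If you end up needing the survivors, give them two or three passages and check growth and both tags first.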